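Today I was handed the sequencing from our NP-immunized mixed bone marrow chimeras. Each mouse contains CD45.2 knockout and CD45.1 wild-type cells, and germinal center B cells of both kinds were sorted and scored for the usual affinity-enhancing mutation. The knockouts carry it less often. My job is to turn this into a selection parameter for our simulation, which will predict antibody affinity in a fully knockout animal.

My first impulse is to fit the within-mouse difference. But that assumes the CD45.1 cells behave as they would beside any partner. If the knockouts take more T cell help, their neighbors might face harsher selection and become enriched for the mutation. I would then build a wild-type gain into the model as a knockout defect.

So I need knockout:reference and wild-type-littermate:reference chimeras made in parallel, with one reference marrow preparation and the same allotype arrangement, ratio, cell dose and immunization. I will split recipients about evenly, since the comparisons that matter run between animals and are noisier than paired ones.

I will score mutation frequency within each population, because shares of the germinal center cannot tell me who moved. Then I will plot all four: knockout (M), its partner (Rm), littermate (W) and its partner (Rw).

With mice as replicates and experiments as blocks, I want confidence intervals for three differences in means. M − W is the knockout's change under competition. Rm − Rw is its neighbors' change. (M − Rm) − (W − Rw) is the corrected gap. That last one is tempting, but it is just the first minus the second, so it could still be mostly a neighbor effect.

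I will check that W resembles Rw and that any partner shift repeats across experiments. I can call the reference stable only if the interval for Rm − Rw rules out a meaningful part of the gap. The evidence I know of concerns one receptor, and the mechanism is unproven, so I should not assume a direction.

Raising the knockout fraction will show whether any shift grows. Since the simulation concerns an animal without wild-type competitors, I also want unmixed groups. Until then, I can report only a lower mutation frequency relative to competing wild-type cells, and I will leave the parameter unfitted.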